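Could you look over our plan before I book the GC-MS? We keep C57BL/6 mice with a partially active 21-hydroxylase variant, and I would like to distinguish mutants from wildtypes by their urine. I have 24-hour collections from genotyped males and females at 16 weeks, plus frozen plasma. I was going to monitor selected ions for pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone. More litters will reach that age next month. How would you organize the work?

Change your main target to tetrahydroprogesterone carrying three more hydroxyl groups. It is the demonstrated urinary marker in both male and female deficient mice. One hydroxyl appears to be at position 16, and the others are probably at 6 and 11.

You are right to follow progesterone, since adult mouse adrenals lack CYP17A1. However, mice hydroxylate steroids much more than human analogy suggests, and your ion list could leave the useful peak unrecorded. The simpler metabolites have not been shown to fail, so you can still look at them.

Start with full scans of the urine you have, comparing males with males and females with females. Retain every peak that differs by genotype, even if a human library offers no match.

Among the peaks raised in mutants, look for one that fits C21H34O5, nominal mass 366. For the methyloxime-trimethylsilyl derivative, add 29 for its single ketone and 72 for each of its four hydroxyls. That predicts 683, with fragments at m/z 652 and 562, all of which need confirming on your instrument.

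Next, examine the entire spectrum and the retention index, because tetrahydrocortisol has an identical formula. Only then select a quantifier ion and qualifier ions from what you see. If no authentic standard is available, describe the structure as tentative and your values as semiquantitative.

Keep tetrahydrocorticosterone as supporting evidence in females only. Expect it to be undetectable even in your wildtype males, so its absence in a male says nothing about genotype.

Finally, set a cutoff for each sex from your present animals. Apply those cutoffs unchanged to next month's litters, and compare the calls with genotype and plasma progesterone.

The evidence rests on one line at 20 weeks, and neither stereochemistry nor diagnostic accuracy is established. Your initial scans will show whether the marker holds for your variant at 16 weeks.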